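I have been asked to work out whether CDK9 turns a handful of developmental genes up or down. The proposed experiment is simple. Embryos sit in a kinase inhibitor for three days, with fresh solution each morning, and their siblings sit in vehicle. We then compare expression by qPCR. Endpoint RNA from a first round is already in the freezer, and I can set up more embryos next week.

That RNA tells me about prolonged exposure, but I cannot assume the kinase was still inhibited at harvest. In zebrafish, phosphorylation of CDK9's target, Ser2 of RNA polymerase II, can recover by four days of age despite daily flavopiridol. Meanwhile, Cdk9 protein can rise and gata4 can swing from low to high. I could get the direction backwards.

Would an endpoint blot settle it? No, because in human cancer cells given other CDK inhibitors, a transcript can rebound within a day while phosphorylation stays down.

So I chiefly need early samples. I will take RNA and protein from both groups within a few hours, then daily through harvest. I will blot for phospho-Ser2, total polymerase II, Cdk9 and a loading control, and divide normalised treated phospho-Ser2 by the same-age control value. The earliest RNA with a ratio clearly below one gives my direction, and later reversals are possible rebound.

Evidence on timing is thin, so my own series must establish it. I will also check the direction genetically, measuring how much protein is lost.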